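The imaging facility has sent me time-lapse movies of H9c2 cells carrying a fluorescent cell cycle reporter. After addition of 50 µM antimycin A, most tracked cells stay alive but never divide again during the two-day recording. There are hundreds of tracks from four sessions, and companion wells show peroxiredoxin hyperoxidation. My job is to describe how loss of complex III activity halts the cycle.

Every session drew on one stock, so more tracks only describe that stock more precisely. At this concentration, antimycin, a fermentation product, can stop H9c2 division in one lot and largely spare it in another, with matching hyperoxidation.

Before interpreting the movies, I will film three lots from at least two vendors beside vehicle in each session, measure respiration in parallel, and score divisions by lot. I need agreement at respiration-blocking doses to implicate complex III. Continued mitosis under any sustained block would mean that inhibition alone cannot explain these movies.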